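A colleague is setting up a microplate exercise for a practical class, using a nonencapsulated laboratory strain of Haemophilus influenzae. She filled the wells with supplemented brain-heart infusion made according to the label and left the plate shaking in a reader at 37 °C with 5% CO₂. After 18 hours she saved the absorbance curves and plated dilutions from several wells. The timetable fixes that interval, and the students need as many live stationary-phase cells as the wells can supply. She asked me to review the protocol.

Her curves and colonies arise in different ways. Absorbance records cells whether they are alive or dead, while colonies come only from survivors. H. influenzae acidifies its broth as it grows, so a culture started near the label's pH of 7.4 spends the late hours in acidic waste, which probably costs it live cells. The curve can look healthy throughout.

My main recommendation is to start much more alkaline. The organism grows well from pH 9.0, and she can reasonably hope for around four times the live count at 18 hours. Raising the pH by a few tenths would leave most of that range unexplored.

1. For each batch, dissolve 3.7 g of powder in 90 ml of water, autoclave at 121 °C for 15 minutes, and cool.
2. Adjust separate batches to pH 7.5, 8.5 and 9.0 with 1 M NaOH. Doing this after autoclaving avoids heating sugars in alkali.
3. Bring each to 100 ml and filter at 0.22 µm.
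4. Add hemin to 10 µg/ml and NAD to 2 µg/ml at the last moment, since alkali degrades NAD. Confirm the pH on an aliquot.
5. Inoculate the wells equally, keeping her temperature, shaking and gas settings.
6. At 18 hours, plate dilutions and measure the pH of pooled spare wells from each condition. Calculate CFU/ml as colonies × dilution factor ÷ ml plated.
7. Run this on three separate days and adopt the starting pH with the highest count.

The comparison matters because support for 9.0 is narrow, and her strain and plates may favor another value. She should repeat it if she changes the medium, timing or CO₂ supply, and check that pH does not disturb the class exercise. She should not use this approach in ornithine-supplemented broth, where strains with ornithine decarboxylase raise the pH themselves and can die overnight.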